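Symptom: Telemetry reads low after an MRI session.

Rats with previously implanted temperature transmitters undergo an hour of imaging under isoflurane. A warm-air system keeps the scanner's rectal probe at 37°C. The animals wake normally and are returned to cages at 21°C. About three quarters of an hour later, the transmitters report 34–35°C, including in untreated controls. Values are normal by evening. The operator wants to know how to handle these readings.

Most people would first recalibrate the transmitters, reasoning that an awake rat must be warm. However, these readings are probably real. Isoflurane widens skin vessels and reduces heat generation, and the disturbance can outlast sleep. Once scanner heating stops, a loss of 2–3°C within the hour is plausible without any treatment. Confirm it with a rectal reading during the dip, and keep the data. After future scans, position cages halfway onto a 37°C mat for about six hours, and monitor every five minutes overnight and into the next day to see whether that suffices.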